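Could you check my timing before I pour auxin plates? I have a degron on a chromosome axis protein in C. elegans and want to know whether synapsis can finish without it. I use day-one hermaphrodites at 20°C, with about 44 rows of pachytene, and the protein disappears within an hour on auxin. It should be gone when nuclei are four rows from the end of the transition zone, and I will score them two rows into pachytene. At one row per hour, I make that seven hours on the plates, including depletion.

Seven hours is a sensible exposure. What I check in a schedule like this is which stretch of the gonad the nuclei cross. They slow down over roughly the last 20 rows of pachytene, where a journey takes about one and a half times as long as one row per hour predicts. A treatment spanning those rows needs separate regional rates.

Your nuclei are scored just two rows into a 44-row pachytene, more than 20 rows short of that stretch. Their whole path lies in early prophase, where the usual rule is a reasonable approximation.

Go ahead with six hours for the six rows, plus one hour for depletion. Move synchronized animals onto auxin and solvent control plates together, hold them at 20°C, and dissect at seven hours. Find the end of the transition zone in the controls by the loss of crescent-shaped nuclei, and use that position as your guide if depletion changes nuclear shape. Confirm that the protein is gone, then score synapsis around the second pachytene row.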